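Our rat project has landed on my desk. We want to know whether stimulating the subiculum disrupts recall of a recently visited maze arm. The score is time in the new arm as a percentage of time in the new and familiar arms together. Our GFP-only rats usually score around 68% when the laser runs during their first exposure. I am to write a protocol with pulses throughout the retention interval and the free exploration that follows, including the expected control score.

The easy move is to write down 68% again, but that assumes the timing of light is irrelevant without an opsin. In mice, illumination that is harmless during sampling can erase control preference when it covers the delay and test, possibly because the flashes distract them. Support for this is thin even in mice, so I need to find out whether our rats behave similarly.

Until then, my protocol will say 50–55%. After shielding the head connection and accustoming the animals to flashes away from the maze, I will run tethered GFP rats in three separate groups: laser off, laser during exposure, and laser during the interval and test.

Only the third group tells me whether there is a preference to disrupt. If it clearly exceeds 50%, I will multiply its margin above 50 by the fraction I expect stimulation to remove, giving D. About 16 × SD²/D² rats per group then gives 80% power at two-sided 5%. Otherwise, I will consider rewarded alternation, accepting that it asks a somewhat different memory question.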